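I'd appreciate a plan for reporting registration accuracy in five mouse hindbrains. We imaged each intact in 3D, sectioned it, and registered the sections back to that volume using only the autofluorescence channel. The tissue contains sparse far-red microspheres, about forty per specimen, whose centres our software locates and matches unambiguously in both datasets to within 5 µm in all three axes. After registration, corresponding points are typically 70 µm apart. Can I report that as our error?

Yes, ordinary target registration error (TRE) is the right measure here.

TRE becomes misleading when the points come from someone judging anatomy by eye. That person's error can exceed the algorithm's, and separating the two takes a simulated stack with known transforms. Your microspheres are independent fiducials. They are located to about 5 µm, which is small beside 70 µm, and they lie in a channel the registration never used. There is no annotator to calibrate, so go ahead as follows.

1. Freeze the registration settings. Tuning them to shrink the bead distances would cost the beads their independence.

2. For each bead, record its centre a in the intact volume and its centre s in the sections. Keep every matched bead, including those that align badly.

3. Apply the estimated section-to-volume mapping T and calculate |T(s) − a| in three dimensions. Convert to micrometres using the voxel size, scaling each axis first if the voxels are not cubic.

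4. Plot the bead positions to confirm that they cover the regions you care about. Note any gaps, since the measurement says little about tissue far from a bead.

5. Show the distribution for each hindbrain, with its median, an upper percentile and the number of beads. Keeping specimens separate prevents four good registrations from hiding a poor one.

6. Open the overlays wherever distances are large, and look for tears, folds or a section assigned to the wrong plane.

In the methods, state how the centres were found, give their localization accuracy, and say that the far-red channel was withheld from registration. You can then report the roughly 70 µm as the error of registering sections to each specimen's own volume. It was measured on real tissue, so it already reflects the distortions of cutting and mounting.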